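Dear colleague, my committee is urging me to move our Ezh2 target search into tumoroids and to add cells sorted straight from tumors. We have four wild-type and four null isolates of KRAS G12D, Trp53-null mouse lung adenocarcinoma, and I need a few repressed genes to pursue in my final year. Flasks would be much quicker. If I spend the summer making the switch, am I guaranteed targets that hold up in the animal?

No, but it is the better route. Tumoroids match these tumors more closely than monolayers do, though they are harder to expand and you should expect only a handful of shared hits. Flasks would mislead you: Ezh2 deletion raises Hox genes in monolayers, while they stay silent in tumoroids and tumors. Foxp2 rises in all three.

Make the switch, and compare null with wild type separately in tumoroids and freshly sorted cells. With Foxp2 as your positive control, pursue the genes that reach a log fold change above 0.5 and an FDR below 0.05 in both.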